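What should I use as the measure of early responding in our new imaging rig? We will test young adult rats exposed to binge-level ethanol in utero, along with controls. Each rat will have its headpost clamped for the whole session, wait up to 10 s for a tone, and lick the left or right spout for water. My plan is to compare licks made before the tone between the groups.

Early licks are the right count. A second measure is needed when freely moving rats hold in a nose port and leaving only pauses the timer. There, heavily exposed animals withdraw and return more often, which reward-port counts miss. With the head clamped, your rats cannot make that movement.

Define the pre-tone window in advance, excluding drinking from the previous reward, and give both groups the same delays. Go ahead with pre-tone licks at either spout per trial, accounting for delay, sex, rat and litter.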